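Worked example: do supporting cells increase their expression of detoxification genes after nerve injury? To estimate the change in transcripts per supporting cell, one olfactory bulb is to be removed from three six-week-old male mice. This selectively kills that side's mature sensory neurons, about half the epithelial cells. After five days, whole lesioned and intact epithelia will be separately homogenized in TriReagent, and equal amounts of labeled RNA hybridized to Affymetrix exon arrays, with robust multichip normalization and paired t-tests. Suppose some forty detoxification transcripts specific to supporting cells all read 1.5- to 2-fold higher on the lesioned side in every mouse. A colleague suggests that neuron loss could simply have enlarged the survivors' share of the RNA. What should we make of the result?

Suppose you reported induction and it proved wrong, despite good RNA, clean arrays and agreement among all three mice. The step those checks can't see is loading equal amounts of RNA. It makes each measurement a transcript's share of the tissue's RNA, whereas you want its amount per supporting cell. Normalization cannot restore the missing total, and pairing doesn't help because the neurons are lost only on the lesioned side.

We can size the effect. If the lost neurons supplied a fraction f of the RNA, an unchanged transcript in the survivors rises by 1/(1 − f). If half the cells supplied half the RNA, that gives twofold. If these small neurons supplied only a third, it gives 1.5-fold. Progenitor proliferation and incoming macrophages would offset some of this, and arrays compress ratios somewhat, but the expected artefact is about the size of your whole result. It would recur in every mouse, so small p-values offer no protection.

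The pattern points the same way. Forty transcripts from one cell type all rising by a similar modest factor is just what a change in composition predicts. Real induction would more likely affect some genes much more than others, although a coordinated response isn't excluded.

Your colleague's explanation is therefore the likeliest one, and the result does not show increased expression per supporting cell. First compare the forty with supporting-cell-specific transcripts unrelated to detoxification on the same arrays. If those rise equally, there is no evidence of selective induction. To measure the change per cell, use quantitative in situ hybridization with counts per supporting-cell nucleus, or assay counted, sorted supporting cells with spike-ins. Confirming by whole-tissue qPCR against a ubiquitous housekeeping gene would simply reproduce the artefact.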